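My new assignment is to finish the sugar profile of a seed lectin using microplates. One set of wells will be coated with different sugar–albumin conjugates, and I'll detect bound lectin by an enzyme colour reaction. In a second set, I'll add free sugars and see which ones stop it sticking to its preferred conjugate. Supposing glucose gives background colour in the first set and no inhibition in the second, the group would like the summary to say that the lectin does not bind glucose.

That sentence is about free glucose anywhere on the protein. My first plate only tests glucose on a linker, and my second only tests the sites that grip the coating. One separate pocket too enclosed for a linker would defeat both. That is how PHL, a fucose-binding lectin, hides galactose binding of about the same strength as its fucose binding. Using wells doesn't remove the gap, and no one knows how common such pockets are.

So I need enough protein for isothermal titration calorimetry. I'll start at 25°C with 50 µM lectin and twenty 2 µL shots of 50 mM glucose, both in the same batch of buffer. I also need a glucose-into-buffer run to subtract, and the preferred sugar as a positive control. A flat trace could just mean little binding heat, so I'd repeat it at 15°C.

If glucose binds, I'll adjust the titration to finish severalfold above Kd and report it as a ligand. If both temperatures give flat traces, I'll write "no detectable binding" and give the concentration range reached.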